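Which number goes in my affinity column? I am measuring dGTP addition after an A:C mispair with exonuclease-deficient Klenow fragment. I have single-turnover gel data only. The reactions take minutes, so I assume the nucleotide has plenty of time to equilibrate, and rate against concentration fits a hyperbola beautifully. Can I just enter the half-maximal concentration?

Enter it as Km. Despite fast release and a beautiful fit, it can exceed the net Kd by as much as an order of magnitude, possibly because a second nucleotide binds weakly and hastens chemistry. Evidence is limited to one enzyme and mispair, so check yours.

Using a harmless fingers-domain fluorescent label and excess dideoxy-terminated DNA, titrate dGTP from far below your midpoint. Correct for dilution and inner-filter absorption, then fit Kd. Control for the blocked primer by stopped-flow with a normal one, and fit everything together with your gel time courses.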